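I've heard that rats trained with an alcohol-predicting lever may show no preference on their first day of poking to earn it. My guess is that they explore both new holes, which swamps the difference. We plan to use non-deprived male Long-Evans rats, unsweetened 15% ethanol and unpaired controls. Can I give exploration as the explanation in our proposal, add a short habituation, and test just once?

No, neither the explanation nor the shortcut is established. In these rats the first test can miss, even after brief habituation. Preference surfaces in some later sessions only, among the sign-trackers that engaged the lever during training.

Consider how the counts arise. Let b be background poking per hole and r the extra poking for the cue. Expected active pokes are b + r and inactive pokes are b, so their difference, D, estimates r. Detection depends on:

t = (mean paired D − mean unpaired D) / standard error of that difference.

Exploration could inflate the denominator on day one. However, a small, constant r would also leave t wandering above and below the threshold. Both accounts can produce an early miss, so the miss cannot identify its cause. Under either, one session is unreliable.

Specify group comparisons of D beforehand and correct for multiplicity. As laboratories' findings differ, check your timing by plotting daily D for each group with confidence intervals, separating sign-trackers. Describe exploration as one possibility, and propose four daily tests.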